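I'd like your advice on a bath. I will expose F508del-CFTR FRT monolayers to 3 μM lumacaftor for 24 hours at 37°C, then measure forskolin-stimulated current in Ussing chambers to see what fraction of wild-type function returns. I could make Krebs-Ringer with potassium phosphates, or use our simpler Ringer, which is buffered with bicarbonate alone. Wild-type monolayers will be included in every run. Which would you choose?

Make the Krebs-Ringer with phosphates. In the simpler solution, expect your corrected monolayers to give only about a quarter to two-fifths as much stimulated current. Wild-type monolayers show no detectable loss, so they would look reassuring while your calculated rescue shrank.

1. Include 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and check the pH once the solution is warm and gassed.
2. Leave sodium in the apical chamber, since uptake of phosphate along with sodium probably contributes. If you want a chloride gradient, substitute sodium gluconate for sodium chloride.
3. Mount lumacaftor, vehicle and wild-type inserts under the same conditions. Stimulate, then measure the drop on adding CFTRinh-172.
4. To see the dependence in your own line, run extra corrected inserts alongside without the two salts, keeping potassium, chloride and pH equal. A smaller drop in those inserts confirms it.
5. Quote the fraction of wild-type function as a value for this particular buffer.

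Base your verdict on lumacaftor on the recordings made with phosphate.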